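An almost empty filter is what one can get when encasing an acidic protein in silica using standard Tris buffer, probably because the two attract poorly. I read that glycine buffer can capture some such proteins well. So a recipe suited to one kind of candidate can make another look hopeless.

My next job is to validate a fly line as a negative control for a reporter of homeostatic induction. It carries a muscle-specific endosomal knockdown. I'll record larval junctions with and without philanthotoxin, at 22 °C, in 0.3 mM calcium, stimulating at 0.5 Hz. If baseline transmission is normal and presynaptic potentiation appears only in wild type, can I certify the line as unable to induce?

I'd again be inferring inability from one borrowed recipe. The knockdown is my acidic protein, low calcium my Tris, and unchanged quantal content my empty filter, though I know of no common mechanism. If induction were really intact, a truthful reporter would light up in my "negative" control and I'd discard it.

Even muscle-only knockdowns with normal baselines can go from no potentiation at 0.3 mM to compensation at a physiological 1.5 mM, for reasons still unknown. I'll therefore repeat all groups at 1.5 mM in two-electrode voltage clamp, leaving magnesium alone. Unlike the silica test, mine must also separate two stages, so I'll give toxin at 0.3 mM and record immediately at 1.5 mM. Full compensation would disqualify the line.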